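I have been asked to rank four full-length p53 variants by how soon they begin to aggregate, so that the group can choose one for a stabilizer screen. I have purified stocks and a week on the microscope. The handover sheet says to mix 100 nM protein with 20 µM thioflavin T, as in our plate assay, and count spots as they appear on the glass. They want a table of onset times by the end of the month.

My ranking depends on those onset times, and the dye will be there throughout assembly in 200-fold excess. Even 10 µM thioflavin T can suppress aggregation of dilute p53, so I could end up ranking sensitivity to dye. I will start every variant at 1 µM, which shows single p53 aggregates without appreciably disturbing them. First I will grow reactions at several dye levels, including zero, and equalize the dye at the end before comparing particles. I will keep the lowest level that is visible live and matches the dye-free reaction.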